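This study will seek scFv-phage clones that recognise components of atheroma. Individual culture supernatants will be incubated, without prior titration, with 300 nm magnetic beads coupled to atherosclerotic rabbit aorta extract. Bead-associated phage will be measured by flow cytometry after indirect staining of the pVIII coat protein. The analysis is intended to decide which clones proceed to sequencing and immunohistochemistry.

All clones will be judged against one threshold, so background must be comparable across unknown titres. For that reason, no sample will be centrifuged or washed before anti-pVIII is added. In this system, a preliminary spin increases both background and its variability between 10^9 and 10^10 pfu/mL. The increase requires no scFv and could cause high-yielding clones to be scored as binders. Direct addition of antibody maintains a low, even background from 10^8 to 10^10 pfu/mL.

1. Each well will receive 40 µL of beads, carrying about 200 ng of protein, and 100 µL of supernatant, and will be held overnight at 4°C.
2. Each run will include phage lacking scFv at 10^8, 10^9 and 10^10 pfu/mL, with a known binder alongside.
3. Mouse anti-pVIII will be added to the unseparated mixture at 1 µg/mL for one hour at room temperature.
4. Beads will then be pelleted at 8,000 × g for 10 minutes and washed once in PBS.
5. Alexa 488 anti-mouse antibody will be applied at 3.75 µg/mL, and 10,000 events will be acquired.
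6. Each clone's score will be its geometric mean fluorescence divided by the average of the three scFv-free controls. A score of two or more will count as a hit.
7. If the known binder's score drops at high titre, titration of the anti-pVIII will be the first remedy tried.

The scores will serve as a prescreen. Somewhat more than half of the hits can be expected to stain atheroma, and some clones below the threshold may stain faintly. Sensitivity to weak binders and scarce antigens remains an open question, so a low score will not be reported as proof that a clone cannot bind. Every hit will be titred, sequenced and tested on sections, and those that stain tissue will be retained.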